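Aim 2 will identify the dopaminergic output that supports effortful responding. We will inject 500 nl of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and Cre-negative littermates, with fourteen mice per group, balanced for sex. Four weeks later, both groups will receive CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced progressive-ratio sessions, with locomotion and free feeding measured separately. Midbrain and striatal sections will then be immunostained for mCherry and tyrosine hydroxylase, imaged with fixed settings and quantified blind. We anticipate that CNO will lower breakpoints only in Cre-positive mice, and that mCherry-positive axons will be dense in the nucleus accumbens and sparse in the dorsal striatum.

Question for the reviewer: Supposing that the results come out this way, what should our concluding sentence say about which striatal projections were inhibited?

Intraperitoneal CNO reaches hM4Di wherever it is expressed, so this experiment acts on whole neurons, including their cell bodies and any branches to the cortex or amygdala. The Cre-negative littermates address effects of CNO or its conversion to clozapine, and the locomotion and feeding tests address gross motor and appetite changes. I would therefore be comfortable attributing lower breakpoints to the transduced cells. Naming the responsible projection is harder.

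The mCherry is fused to a receptor, so its abundance in axons depends on trafficking as well as on how many axons are present. Immunostaining improves detection, and fixed settings and blinding make the comparison fair, but none of these tells you how much receptor is needed to suppress release. A neuron inhibited at its cell body could lose output throughout an arbor that barely stains.

This matters because 500 nl of AAV8 could readily spread from the mouse ventral tegmental area into the medial substantia nigra, where dopamine neurons also express Cre. Each of those cells branches widely in the dorsal striatum, which contributes to response vigor. Sparse dorsal labeling would thus be compatible with a meaningful loss of dopamine there, and normal locomotion would not exclude an effect on sustained pressing.

The word dopaminergic also needs care, since TH-Cre lines can drive recombination in neurons near the midline that make little or no tyrosine hydroxylase protein. Your planned midbrain sections can address both concerns. I would ask you to report the fraction of nigral dopamine neurons expressing mCherry, and the fraction of all mCherry cell bodies that stain for tyrosine hydroxylase.

Even with favorable counts, I am confident that the design cannot show that inhibition was confined to the accumbens projection or that the dorsal striatum was spared. I would conclude: "Activating hM4Di in TH-Cre-expressing ventral midbrain neurons reduced effortful responding; their labeled striatal axons lay predominantly in the nucleus accumbens, but projections to the dorsal striatum and other targets may also have been inhibited and contributed to the effect."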